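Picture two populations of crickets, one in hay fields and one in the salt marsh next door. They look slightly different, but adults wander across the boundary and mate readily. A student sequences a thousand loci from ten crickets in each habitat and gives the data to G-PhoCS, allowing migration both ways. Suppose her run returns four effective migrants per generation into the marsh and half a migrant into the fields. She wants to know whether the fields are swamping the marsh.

If she writes "the fields are the source," she may be reporting an accident of her random seed. Above roughly one migrant per generation, another run can change the numbers and even turn the arrow around. Why? Probably because the crickets are nearly one population, and their genes carry little record of who moved where. A chain can settle on one explanation and give beautifully narrow intervals around it.

So what should she do? First, she runs at least three chains from different seeds.

Second, she converts each separately. Nm into the marsh equals the mutation-scaled migration rate into the marsh, times the marsh's theta, divided by four. Theta is mutation-scaled population size, and you always use the recipient's.

Third, she compares sizes and directions. Notice that her four makes her half suspect too. She cannot pool chains that conflict, and she has no established correction to apply.

Fourth, before claiming a direction, she simulates sequences where she knows the answer, matching her population sizes, split time and sampling. She tries one-way and equal migration at Nm of 0.01, 0.1, 1, 2 and 10, analysing each several times with her actual settings. Does the program find the real donor? Does it invent a main donor when exchange is equal? Our threshold comes from a narrow range of conditions, so this is how she learns whether it fits her crickets.

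Fifth, she shows every run. She may summarise with the highest Nm, provided she calls it a maximum, since that choice tilts upward.

Sixth, she backs up the high gene flow with something independent, perhaps near-zero FST or ancestry tracts.

Had both rates been well below one and repeatable, she could have reported directions and intervals normally. Here, unless replicates and simulations both earn her more, her conclusion is that gene flow is high and its direction is unresolved.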